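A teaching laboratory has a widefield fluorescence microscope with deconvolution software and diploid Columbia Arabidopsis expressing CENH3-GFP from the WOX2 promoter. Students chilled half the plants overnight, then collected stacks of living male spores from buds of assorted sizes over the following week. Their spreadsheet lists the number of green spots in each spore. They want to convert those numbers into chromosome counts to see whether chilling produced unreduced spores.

Write spots = L − M + A, where L counts labeled centromeres, M those lost by merging, and A autofluorescent dots. Young spores have L = 0 and typically A = 1, which deconvolution cannot correct. A vanishes at the mid-uninucleate stage, and L reaches the chromosome number at the late uninucleate stage. Mitosis then spoils counting.

Therefore, score only enlarged, vacuolate, late uninucleate spores without doublets, reading nine or ten spots as probably unreduced. Findings differ among laboratories, so confirm the timing in identically imaged reporter and nontransgenic buds.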